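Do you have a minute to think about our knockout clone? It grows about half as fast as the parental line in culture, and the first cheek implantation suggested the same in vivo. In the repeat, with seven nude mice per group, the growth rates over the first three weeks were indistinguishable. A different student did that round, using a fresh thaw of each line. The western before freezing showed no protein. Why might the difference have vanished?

My first suspicion is that the fresh thaw no longer behaves like the clone you characterized, although three weeks of cheek measurements could also hide a real difference. I'd consider these, in order:

1. Cells expressing the protein have taken over, or vials were swapped. A western can miss a few percent of wild-type or in-frame cells, and with a twofold growth advantage, 1% becomes half the culture in about 13 of their doublings. If the protein is back, return to the earliest vial or reclone.

2. The measurements mostly reflect cheek. Early caliper readings include skin, muscle, swelling and any Matrigel, so even 100 mm³ can be almost no tumor. That flattens both curves, and a new measurer adds differences of their own. Suspect this if readings stayed below roughly 200 mm³, and compare later absolute volumes or image by CT or ultrasound. Avoid fold-change from the early readings.

3. The knockout has adapted. It would still lack protein but now grow normally in culture. Use earlier passages or a freshly edited pool.

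4. The first result was exaggerated. Chance, poorer knockout viability or a different injection depth could have produced a gap, and slow growth on plastic needn't carry over to mice. Compare the two rounds: faster knockouts point toward the cells, while slower parentals suggest technique, poor recovery from thawing or mycoplasma.

The quickest test is to take the cultures that student injected, or their closest descendants, and run a western, amplicon sequencing of the cut site and a five-day growth curve beside the parental line. Add a mycoplasma test. If the mice are still alive, keep measuring within your humane limits, then weigh the tumors and save tissue. Genotype with primers specific to the line's species if it's human, since mouse stroma can make a knockout tumor look positive on a western.

If everything checks out, repeat with one blinded operator, matched passages, mixed cages and about ten mice per group. Include a second clone or a rescue line, because a single clone can be slow for reasons unrelated to your gene.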